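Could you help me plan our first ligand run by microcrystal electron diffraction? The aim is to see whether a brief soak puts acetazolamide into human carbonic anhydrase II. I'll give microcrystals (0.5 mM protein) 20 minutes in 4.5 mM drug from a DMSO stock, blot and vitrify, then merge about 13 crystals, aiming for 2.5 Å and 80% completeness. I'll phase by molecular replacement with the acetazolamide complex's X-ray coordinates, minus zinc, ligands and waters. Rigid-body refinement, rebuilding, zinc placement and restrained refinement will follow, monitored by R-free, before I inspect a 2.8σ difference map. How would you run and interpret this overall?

Let's first count molecules. We have 4.5 mM drug against 0.5 mM protein, so filling every site leaves about 4 mM free, vastly above a dissociation constant of roughly 10 to 20 nM. Some precipitation or weak competition from DMSO would hardly dent that margin.

Could delivery be too slow? Sites inside a crystal are roughly 25 mM, so binding slows the advancing drug severalfold. Even with a pessimistic pore diffusion coefficient of one square micrometre per second, we fill a micrometre-thick crystal in seconds, against 1,200 seconds allowed.

Now, could the borrowed phases draw the drug for us? We have deleted its atoms, leaving only subtle memory in the protein coordinates. This enzyme barely rearranges on binding, and refinement weakens that memory further. It is very unlikely to create a connected, thirteen-atom feature. Missing 20% of the data could stretch density, especially if crystals lie alike, and 2.8σ admits some noise peaks, so we judge shape and position together.

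We can run it as planned, merging isomorphous crystals in varied orientations, using electron scattering factors, and keeping the pocket free of modelled waters until we have saved the difference map. We should see density extending from zinc towards the pocket entrance, large enough for the sulfonamide and thiadiazole ring, perhaps with a weaker acetamido tail. If the drug refines with its nitrogen about 2 Å from zinc, contacts Thr199 and clears that density, we conclude the soak worked. A compact blob alone could be water or DMSO, but bound acetazolamide is the likely result.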